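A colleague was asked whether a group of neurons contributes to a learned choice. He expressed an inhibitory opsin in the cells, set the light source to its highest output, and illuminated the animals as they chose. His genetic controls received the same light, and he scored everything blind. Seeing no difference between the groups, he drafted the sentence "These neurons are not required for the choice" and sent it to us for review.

Most people would first add animals to make the negative result more convincing. That would narrow the interval at maximum output while revealing nothing about any other setting. A silencing phenotype can be present under weak light and absent under strong light, possibly because of membrane biophysics, circuit feedback or the animal's reaction to the light itself.

Our main request is therefore to go dimmer. He should test 1, 5, 20 and 100 percent output, each with its own genetic controls, keeping the timing fixed and measuring irradiance at the animal. For every level, he should report the experimental mean minus the control mean with a confidence interval, correcting for multiple comparisons. Any claim that the levels differ needs a genotype-by-dose interaction test. He should also check movement and repeat any effective level in new animals.

Nobody knows how often bright light hides an effect, so his conclusion may survive. However, "not required" needs negligible effects throughout the series and verified inhibition. For now, his sentence should read, "No effect was detected at the intensity tested, and a contribution remains possible."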